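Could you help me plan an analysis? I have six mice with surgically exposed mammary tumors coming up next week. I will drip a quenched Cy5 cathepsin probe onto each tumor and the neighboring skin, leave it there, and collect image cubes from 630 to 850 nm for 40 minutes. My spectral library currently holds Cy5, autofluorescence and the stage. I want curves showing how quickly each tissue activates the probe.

Give intact probe its own library entry. It still glows, possibly with a shifted spectrum, and a lone Cy5 entry counts most of that glow as activation, inflating skin.

Record autofluorescence before dosing. Sample intact probe on skin immediately after application and activated probe on tumor at its peak, around 30 minutes. Subtract the matching autofluorescence from each. Unmix every cube into activated, intact, tissue and stage with nonnegative weights, and plot only activated signal.

The accuracy gained is unknown, so compare fits with and without the intact entry.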